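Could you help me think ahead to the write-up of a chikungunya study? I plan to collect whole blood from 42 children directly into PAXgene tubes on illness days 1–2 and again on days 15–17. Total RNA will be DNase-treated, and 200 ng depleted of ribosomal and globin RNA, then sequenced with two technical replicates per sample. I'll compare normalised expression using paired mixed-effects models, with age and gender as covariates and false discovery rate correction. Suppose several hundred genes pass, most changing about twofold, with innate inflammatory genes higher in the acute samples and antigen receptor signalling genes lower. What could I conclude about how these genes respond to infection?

You could conclude that these transcripts make up a different share of whole-blood RNA in acute illness than in convalescence. You could not yet say that the genes are switched up or down within cells.

PAXgene tubes lyse all the blood cells together, so each measurement reflects both which cells were present and what each was expressing. Acute chikungunya commonly lowers lymphocyte counts and raises the myeloid share. Antigen receptor signalling genes are expressed largely by T and B cells, and many inflammatory genes by neutrophils and monocytes. As a rough illustration, if lymphocytes fell from 50% to 25% of white cells while neutrophils and monocytes filled the gap, lymphocyte transcripts could halve and myeloid transcripts rise by half with no regulation at all. That is close to your pattern in both size and direction.

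Pairing, technical replicates and false discovery correction cannot separate these explanations, because the cell mixture really does change within each child. Some true induction is very likely, especially of interferon-stimulated genes, but a twofold change alone will not identify it.

Collect an EDTA tube at both visits for a differential count, ideally with flow cytometry, and fit your models with and without cell proportions. Adjustment will be imperfect if composition tracks illness stage closely, so confirm key genes in sorted cells or by single-cell sequencing. Until then, describe the results as changes in whole-blood transcript abundance.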